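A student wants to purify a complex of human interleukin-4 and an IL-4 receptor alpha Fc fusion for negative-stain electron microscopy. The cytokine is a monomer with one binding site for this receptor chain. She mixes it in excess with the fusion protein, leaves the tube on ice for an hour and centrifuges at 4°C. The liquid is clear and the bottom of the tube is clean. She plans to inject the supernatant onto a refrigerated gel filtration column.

**When can this routine lose a complex?**
Highly multivalent BAFF 60-mer with excess bivalent atacicept precipitates almost completely on ice. That pellet should be kept, redissolved and chromatographed at room temperature before anyone calls it irreversibly crosslinked.

**Does that concern apply to her sample?**
No. A cytokine with one site cannot link receptor dimers into a network, and chilling produced no precipitate.

**What should she do next?**
She should load the supernatant cold as planned, collect the peak ahead of free cytokine, confirm both proteins by SDS-PAGE and prepare grids.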